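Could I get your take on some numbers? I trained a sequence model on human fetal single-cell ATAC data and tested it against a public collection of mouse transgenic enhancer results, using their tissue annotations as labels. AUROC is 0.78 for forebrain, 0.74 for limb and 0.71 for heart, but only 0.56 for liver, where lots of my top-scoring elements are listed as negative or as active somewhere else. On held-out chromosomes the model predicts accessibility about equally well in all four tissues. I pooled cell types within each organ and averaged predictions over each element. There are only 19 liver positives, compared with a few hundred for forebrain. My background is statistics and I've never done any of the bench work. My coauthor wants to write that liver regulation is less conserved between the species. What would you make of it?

I'd suspect the liver labels first, and I wouldn't claim lower conservation from these numbers.

These collections mostly score intact mouse embryos at one age, day 11.5, by looking for blue stain from outside. Forebrain, limb and heart are easy to see. Liver staining can be missed, probably because the liver is naturally coloured and lies directly beneath the heart. An element active in both can therefore be listed as heart-only, though how often is unknown. The liver is also much less mature than your human samples, so later-acting enhancers may still be off. Few candidates may have been chosen for liver in the first place.

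Pooling is another problem. Fetal liver is largely a blood-forming organ, so your model may mainly predict red cell precursor accessibility. And with 19 positives, your 95% interval is roughly 0.43 to 0.69, spanning chance to nearly your heart result.

I'd first check whether heart annotations are overrepresented among your apparent false positives. Score hepatoblasts and erythroid cells separately, trying the maximum over each element, since averaging dilutes short active regions. Then replace the labels with ENCODE mouse liver ATAC or H3K27ac at the orthologous regions, from day 11.5 onwards. Good agreement at 11.5 points to the reporter assay or its annotation, while agreement only later points to timing. Poor agreement throughout, specifically in liver, would give your coauthor a case.

Ask an embryologist to review images of your top twenty apparent false positives too, heart-positive ones first. Surface photos can't rule out liver activity, so ask the curators whether stored embryos can be sectioned (thinly sliced), avoiding the solvent xylene, which can dissolve the stain.

For now, write that liver performance could not be reliably assessed with this benchmark.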